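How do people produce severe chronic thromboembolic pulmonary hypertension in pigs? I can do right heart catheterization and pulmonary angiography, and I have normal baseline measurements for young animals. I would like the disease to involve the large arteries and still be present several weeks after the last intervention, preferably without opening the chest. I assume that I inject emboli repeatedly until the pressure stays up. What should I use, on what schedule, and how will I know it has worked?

Use long pieces of silk suture, because the material and its length largely decide the outcome. A pig breaks down its own clot, and microspheres end up in small vessels. Even beads combined with short silk tend to leave mean pulmonary artery pressure (mPAP) under 40 mmHg. Long threads apparently tangle in the large arteries, where they become coated with fibrin and persist. They need no accompanying clot, drug or ligation.

For a 25–30 kg pig, have thirty sterile size 0 threads ready, each measuring 15 cm. With the animal anesthetized under your approved protocol, ventilate with room air and keep carbon dioxide normal to avoid shifts in vascular tone. Position a long 6 Fr sheath in one pulmonary artery, replacing the valve with a Y-connector that admits a fine pressure catheter. Drive in one thread at a time with a forceful flush from a 10 mL saline syringe. A sitting usually takes 15–30 threads and about an hour.

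Do three sittings at weekly intervals. Begin with the smaller left lung, move to the right, and return to the left. On the right, deliver past the early cranial lobe branch so that it stays perfused.

End the first sitting when mPAP passes 40 mmHg, the second when it passes 45, and the third when it passes 50. Quit immediately if cardiac output drops, mean systemic pressure goes below 60 mmHg, or the artery is completely occluded. Even so, plan for some deaths from acute right heart failure.

Four weeks after finishing, look for mPAP around 50 mmHg and resistance around 10 Wood units. Compute resistance as (mPAP − left ventricular end-diastolic pressure) / cardiac output, since wedging can mislead. Angiography and necropsy should show proximal plugs.

This rests on limited experience in young males, so run a pilot. Silk also causes inflammation and only approximates organized thrombus.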